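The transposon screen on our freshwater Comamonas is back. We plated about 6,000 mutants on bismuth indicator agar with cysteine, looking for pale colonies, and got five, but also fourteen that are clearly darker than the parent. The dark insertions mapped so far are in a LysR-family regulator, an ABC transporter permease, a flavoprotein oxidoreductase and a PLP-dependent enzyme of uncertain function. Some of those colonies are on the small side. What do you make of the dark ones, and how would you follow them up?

The dark mutants are worth pursuing, and some probably release more sulfide. Net release reflects both production and removal, so disrupting sulfide oxidation or another route of cysteine use can darken a colony. Getting more dark than pale hits is reasonable, especially if several enzymes share production. I would be more cautious about the small ones, since slow growth can concentrate the precipitate, and either excess sulfide or bismuth sensitivity could stunt them.

The flavoprotein is my first pick, because it could be a sulfide:quinone oxidoreductase or another sulfide disposal enzyme. Look for a persulfide dioxygenase or rhodanese gene nearby. The PLP enzyme could be a cysteine synthase or another sulfide consumer. The LysR protein might control sulfur assimilation or disposal, while the permease could alter cysteine handling or simply bismuth entry. These are guesses from family names, and any insertion could be affecting downstream genes.

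First, restreak all fourteen and map the rest, since independent hits in one gene or operon are your best early evidence. Spot equal densities beside the parent on complete indicator agar and on plates lacking cysteine or bismuth. Darkness without bismuth indicates pigment, while normal size only without bismuth indicates metal sensitivity. Take the five pale mutants along too.

The deciding test is sulfide release without bismuth. Give washed, density-matched cells 1 mM cysteine in sealed vials with ample air, and sample over two hours using zinc acetate trapping and methylene blue. Use three independent cultures and a cell-free blank, and normalize to protein. Set aside mutants that are dark only on plates, after checking with lead acetate paper that their excess does not emerge later in growth.

For confirmed hits, add about 50 µM fresh sulfide without cysteine and follow its disappearance against heat-killed cells. Slower loss than in the parent points to defective removal, whereas normal loss suggests increased production. Then complement the best two or three, including downstream genes if the single gene fails.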